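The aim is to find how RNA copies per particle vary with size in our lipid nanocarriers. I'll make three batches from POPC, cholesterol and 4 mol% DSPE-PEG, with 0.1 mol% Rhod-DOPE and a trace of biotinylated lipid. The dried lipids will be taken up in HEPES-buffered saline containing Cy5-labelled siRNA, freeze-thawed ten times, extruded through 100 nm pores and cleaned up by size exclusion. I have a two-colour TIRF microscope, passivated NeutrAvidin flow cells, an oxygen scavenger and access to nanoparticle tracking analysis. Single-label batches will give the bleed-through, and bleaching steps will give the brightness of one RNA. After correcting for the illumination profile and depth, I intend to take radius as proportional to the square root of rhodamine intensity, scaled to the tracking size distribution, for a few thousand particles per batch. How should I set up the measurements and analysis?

My size axis depends on a brighter rhodamine spot being a larger vesicle, but extra bilayers or two unresolved vesicles would also look bright, and would make large particles seem short of RNA. Ten freeze-thaw cycles, charged PEG lipid and 100 nm extrusion should leave mostly single bilayers, so I expect only a small multilamellar tail. Sparse immobilisation will make overlaps rare. A 100 nm vesicle carries about ninety rhodamines, too dilute for much self-quenching, and their counting noise contributes only about 5% in radius.

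Cy5 at a vesicle could be RNA stuck outside rather than held inside. With no cationic lipid or added divalent ions, though, a slightly negative PEG surface in saline gives it little to bind, and size exclusion removes the free pool. I am fairly confident that a nuclease treatment would add little. Energy transfer to Cy5 should also be slight, since most of the lumen is out of range of the membrane.

Passive loading should give roughly 0.2 copies per 100 nm vesicle for each micromolar of siRNA, so many vesicles may be truly empty. Dark Cy5 would look the same, but should lower counts by a common factor without changing the size dependence. Picking spots by Cy5 would flatten that dependence, so detection belongs in the lipid channel.

I'll go ahead as planned, imaging sparse fields in scavenger, Cy5 first and then rhodamine, with the bleaching calibration at the same settings. After the corrections, I'll scale radii to each batch's tracking distribution and read Cy5 at every vesicle position, keeping the zeros. I'll then fit mean copies against inner radius for each batch, comparing the exponent with three and the spread within size bins with Poisson loading. Agreement among the three batches will set my uncertainty.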